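Retesting halo-negative fusions in type III secretion screens

In Shigella flexneri, colony blots miss secretion of many Cya reporter fusions to the amino termini of putative chlamydial inclusion membrane (Inc) proteins. Most such fusions with no halo are secreted in liquid culture. Among candidates this rich in signals, expect colonies alone to miss over a third of the positives. The liquid assay may be more sensitive, or broth may favor expression or secretion. Neither explanation is established, and retesting works either way.

Fuse about 30 upstream nucleotides and the first 20 to 40 codons to cya. Express each construct in constitutively secreting ipaB (SF620) and secretion-deficient mxiD (SF401) strains. Grow colonies overnight in contact with PVDF and probe for Cya. A halo only in ipaB is enough to call a signal.

Retest every halo-negative fusion in both strains. Separate exponential cultures into pellet and supernatant, concentrate the supernatant 25-fold relative to the pellet, and immunoblot both for Cya. Reprobe for every construct: cAMP receptor protein (CRP) must stay in the pellet to exclude lysis, and IpaD must reach the ipaB supernatant to show that secretion works.

A workable way to score is to judge the supernatant band relative to expression, counting a mere trace of a very abundant fusion as negative. No cutoff is established. Weak positives could also reflect nonspecific export through the active apparatus. This has not been shown, but the mxiD and CRP controls could miss it.

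To check a weak band, run that fusion in liquid beside a known substrate and a similarly expressed cytosolic fusion. If its ipaB-only release is clearly above the cytosolic control, score it positive. Otherwise, score it negative, unless the known substrate also fails, in which case repeat. If you cannot run this comparison, judge the band against its own pellet.

The gain from retesting is not established for non-Inc candidates, full-length proteins or other secreting hosts. A positive shows that Shigella recognizes the signal, so delivery by Chlamydia needs separate evidence.

After retesting, leave a candidate unresolved and repeat it if expression or a control fails, or if mxiD also releases it. Otherwise, record a signal when a clear share reaches the supernatant only in ipaB. Record "no signal detected" when the fusion is absent from the supernatant, matches the cytosolic control, or leaves only a trace despite very high expression.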